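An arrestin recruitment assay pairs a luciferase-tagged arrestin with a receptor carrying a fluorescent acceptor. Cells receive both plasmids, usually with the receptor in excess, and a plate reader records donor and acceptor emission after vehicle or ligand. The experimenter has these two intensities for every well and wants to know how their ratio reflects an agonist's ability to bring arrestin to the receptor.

Start with a simplified binding model that ignores receptor depletion. Let R be receptor abundance, p the active fraction and K the dissociation constant for arrestin binding to active receptor. The bound fraction of arrestin is

f(p) = pR / (K + pR).

BRET above background is proportional to f. An agonist raises p from p₀ to p₁, so its signal is proportional to f(p₁) − f(p₀).

If p₀ is zero, extra receptor only helps, which justifies the customary excess. For a constitutively active receptor such as P2Y1, however, p₀ is positive. At large R both terms approach one, and even a full agonist gives no change. At very small R both approach zero. The best window lies between, and because K and p₀ are unknown, it must be found experimentally.

Fix arrestin DNA at a low, reliably luminescent amount and vary receptor DNA about a thousandfold. A starting screen for six-well plates is 100 ng arrestin with 1, 3, 10, 30, 100, 300 and 1,000 ng receptor, balanced with empty vector.

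An inverse agonist lowers p, revealing whether a flat response reflects arrestin that is already bound. Therefore measure vehicle, saturating agonist and inverse agonist at every dose. For P2Y1, use 15 minutes with 10 µM ADP or 1–10 µM MRS2500. With B as acceptor emission over donor emission, calculate

net basal BRET = B(vehicle) − B(donor only),

ΔBRET = B(ligand) − B(vehicle).

High basal BRET, little agonist rise and a clear inverse agonist fall place you beyond the agonist optimum, though that level suits inverse agonist curves. For agonists, take the largest reproducible rise, usually toward the low end.

Finally, test the assumptions. Donor output should be constant, and basal BRET should decline on dilution. It should saturate against the acceptor-to-donor expression ratio, unlike the weak linear signal from free acceptor. For nucleotide receptors, apyrase tests for released agonist without fully excluding local release. The experimental support is limited to tagged P2Y1 in one cell line, so repeat the series for each new system.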